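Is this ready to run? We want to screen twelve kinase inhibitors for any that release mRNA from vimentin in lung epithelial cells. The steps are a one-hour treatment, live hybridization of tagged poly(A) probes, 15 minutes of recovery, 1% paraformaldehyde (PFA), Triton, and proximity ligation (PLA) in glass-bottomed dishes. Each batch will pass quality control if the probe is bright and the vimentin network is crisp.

**Best answer:** Your acceptance test examines two molecules separately, but your result depends on a reaction between their labels. Processing can impair such a reaction while both molecules remain easy to see, so a batch can pass and still be insensitive.

PFA is the step that can do this here. It lowers mRNA–vimentin PLA signal relative to solvent fixation, without an evident change in either stain. Crosslinks may get in the way of binding or of the enzymes, though that is conjecture. You are looking for decreases, so a low vehicle signal leaves less room above background, and inhibitors with partial effects could be discarded.

Make one change first. Your RNA is already hybridized when you fix, so choose for vimentin: replace PFA and Triton with 10 minutes in methanol and 2 minutes in acetone, conventionally at −20 °C, in vessels that tolerate acetone. Expect more puncta with no detectable loss of probe signal. Verify that against PFA on about 30 vehicle-treated cells each, in two runs. Then base quality control on the PLA itself, requiring clear separation from untagged probes and from cells whose vimentin has been disrupted with 6 mM acrylamide for 4 hours.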